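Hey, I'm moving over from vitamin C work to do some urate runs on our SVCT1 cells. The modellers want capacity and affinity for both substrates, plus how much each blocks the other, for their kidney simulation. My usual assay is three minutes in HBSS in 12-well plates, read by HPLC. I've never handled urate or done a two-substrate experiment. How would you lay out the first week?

I'd aim for a validated urate assay and rough constants this week, keeping your format at 37°C and pH 7.4, with triplicates and matched control cells.

- On Monday, check HPLC separation and recovery from spiked lysate, reading urate near 290 nm. Make 25 mM uric acid in 0.1 M NaOH fresh daily, dilute into warm HEPES-buffered HBSS, readjust the pH and match sodium.
- On Tuesday, test 1, 3, 5 and 10 minutes at low and high doses to find each linear window.
- On Wednesday, run eight doses each, roughly 10 to 1,000 µM ascorbate and 25 to 1,500 µM urate. Use the top urate doses promptly, as they can precipitate.
- On Thursday, hold each substrate well below its Km and titrate the other, adding both together. Solubility may limit you to partial inhibition by urate.
- On Friday, subtract control uptake, fit Km, Vmax and provisional Ki values, and start independent repeats.

If Wednesday's urate precipitates, run only that curve at pH 10 in sodium-matched Krebs-Ringer with 20 mM CAPS. Urate dissolves better there, and SVCT1 should tolerate five minutes. First confirm that cells stay intact and low-dose uptake matches pH 7.4. Flag those constants as pH 10 values for the modellers, since both could shift.

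Follow up with a four-by-four concentration grid, measuring both substrates in each extract. Simple competition predicts that each Ki will be close to that compound's Km at the same pH. If the urate signal is weak, try six-well plates or electrochemical detection.

Measure both Vmax values on the same cell batch, because their ratio transfers to a kidney model better than absolute capacities, which depend on expression.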